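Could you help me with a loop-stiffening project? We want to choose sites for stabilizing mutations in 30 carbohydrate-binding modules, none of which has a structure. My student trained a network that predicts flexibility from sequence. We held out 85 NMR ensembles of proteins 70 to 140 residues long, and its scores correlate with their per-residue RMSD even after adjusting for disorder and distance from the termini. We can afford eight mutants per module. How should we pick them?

First find out whether the network knows more than where the loops are. Loops usually vary more than helices and strands even in ordered regions, so a loop detector would survive both adjustments while giving you no help in choosing among loop sites.

1. Superpose each ensemble in sliding ten-residue windows, and average each residue's RMSD over its windows.
2. Run PSIPRED on the sequences and assign helix = 1, strand = 2 and coil = 3.
3. For each protein, calculate Spearman's ρ against RMSD for both the network and this rule, averaging tied ranks.
4. Calculate d = ρ(network) − ρ(rule). Report both median correlations, median d and a Wilcoxon signed-rank test. A higher median alone is insufficient.
5. Score CABSflex identically, starting from one experimental model per protein. Expect only about 0.7 even with the structure known, though that guide rests on limited evidence.

If d is significantly positive, shortlist the highest-scoring sites outside the binding surface and measure the mutants' stability. Otherwise, spread your eight mutations across predicted loops, since the network has shown no advantage over doing so.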